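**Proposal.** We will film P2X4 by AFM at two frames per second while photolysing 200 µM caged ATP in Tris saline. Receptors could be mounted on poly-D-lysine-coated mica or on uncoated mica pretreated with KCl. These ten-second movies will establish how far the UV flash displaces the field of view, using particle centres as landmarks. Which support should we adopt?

**Review.** One option fastens a protein tightly and then presents its ligand. Firm anchoring can suppress the rearrangement that should follow, and P2X4 on polylysine does need minutes and millimolar ATP to change shape, against seconds on KCl-treated mica. The coating probably restrains subunits or sequesters ATP, and would be a poor choice for timing activation.

That sluggishness may well occur in these movies too, but the quantity sought is displacement of the field. A receptor marks a position whether or not its lobes separate. What a landmark must do is stay put, and loosely adsorbed particles would add their own travel to the instrument's.

Use poly-D-lysine. Locate the same centres before and after each flash, and report their shared displacement against time.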